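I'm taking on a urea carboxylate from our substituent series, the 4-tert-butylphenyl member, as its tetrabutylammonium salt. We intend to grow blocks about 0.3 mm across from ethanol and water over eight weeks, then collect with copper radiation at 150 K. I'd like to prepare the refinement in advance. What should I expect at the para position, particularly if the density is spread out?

Weak scattering from light atoms might worry people, but blocks that large should be ample with copper radiation.

Eight weeks in solution gives me more pause, because a susceptible molecule keeps reacting during storage, and its product may be what crystallises. The trifluoromethyl version of such a salt can end up bearing a carboxylic acid after this treatment. There I would look for a planar carboxyl group and check the liquor's mass spectrum before believing in disorder.

But that conversion depends on carbon–fluorine bonds that can be hydrolysed. My substituent has a similar three-armed shape, yet its central carbon carries three methyl groups, and water has nothing to displace.

So I expect three carbon peaks in a tetrahedral arrangement, about 1.53 Å from the centre. If they are smeared or doubled, I'll treat that as rotational disorder and fit two restrained orientations as usual.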